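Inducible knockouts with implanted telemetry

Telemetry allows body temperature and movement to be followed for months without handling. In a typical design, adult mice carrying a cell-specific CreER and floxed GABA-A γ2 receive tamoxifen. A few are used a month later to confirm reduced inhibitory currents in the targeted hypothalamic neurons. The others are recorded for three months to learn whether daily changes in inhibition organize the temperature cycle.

The one-month check cannot validate the later recordings. Adult γ2 loss can kill neurons by weeks eight to twelve, and a lesion can also flatten rhythms. Because evidence is limited to one nucleus, examine your own tissue at four, eight and twelve weeks, using cleaved caspase-3 and reporter-independent neuron counts. Where cells die, late traces cannot be attributed specifically to signaling.

Test rhythmicity by adding a Cre-activated constitutive γ2 allele, so that tamoxifen replaces the gene in adulthood. Verify steady, near-normal expression, persistent inhibition and survival through the final recording.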